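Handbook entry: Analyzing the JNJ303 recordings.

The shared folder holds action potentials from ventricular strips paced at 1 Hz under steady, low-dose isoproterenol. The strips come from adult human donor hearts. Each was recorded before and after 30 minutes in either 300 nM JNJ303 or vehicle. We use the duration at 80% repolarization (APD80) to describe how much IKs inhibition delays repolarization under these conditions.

1. Calculate each strip's percentage change in APD80 and read it as the usual response to IKs inhibition, because JNJ303 potently blocks human channels at this dose. Attribution goes wrong when a drug misses the species' channel, as in zebrafish, where 10 µM JNJ303 prolongs APD80 with hardly any block. That mismatch calls for checking late repolarization and retesting under IKr block, but it is absent here.

2. Subtract the mean vehicle change, because recordings drift.

3. Report the corrected value with the isoproterenol concentration, because adrenergic stimulation increases IKs.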